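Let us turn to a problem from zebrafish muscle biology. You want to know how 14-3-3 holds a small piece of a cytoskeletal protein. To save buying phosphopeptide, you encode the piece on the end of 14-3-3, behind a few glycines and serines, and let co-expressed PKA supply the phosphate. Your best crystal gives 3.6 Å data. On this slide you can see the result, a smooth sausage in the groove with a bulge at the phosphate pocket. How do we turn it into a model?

You will be tempted to label the bulge as your chosen serine. But the kinase does not know which residues you meant as linker. A serine just ahead of the motif's arginines looks like a respectable site when read from the other end. It can apparently be phosphorylated and lie in the groove backwards, giving much the same sausage.

So treat the tail as a rope tied to a known post, the conserved C-terminal tryptophan. Mark every serine and threonine along it. Using a map made before adding peptide, find all nearby posts, including those on symmetry mates. Each residue supplies at most about 3.5 Å, so a site five residues out cannot span 25 Å. A later site can always loop to somewhere close, however. That is why you must trace the rope and count the residues in it. Build every surviving candidate forwards and backwards, refine them alike, and compare omit density in each groove. If they tie, report a tie.

This behavior rests on very little evidence, and you can test it by mutating the linker serines and looking again. Better still, leave serine and threonine out of your linkers from the start.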